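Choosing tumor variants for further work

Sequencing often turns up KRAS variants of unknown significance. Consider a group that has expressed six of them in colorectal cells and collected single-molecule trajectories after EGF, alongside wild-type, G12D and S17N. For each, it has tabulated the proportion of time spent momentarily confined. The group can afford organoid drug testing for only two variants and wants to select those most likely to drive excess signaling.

Establish which partner confines each variant before selecting any. Taking the two highest scores could select inactive proteins, because slow activators trap KRAS just as effectors do. Following EGF, SOS1 can be confined about twice as much as BRAF. This probably explains why S17N, which holds SOS1 tightly, can exceed both oncogenic and wild-type KRAS. An unfamiliar variant could do the same.

First, list the upstream and downstream partners and track them under identical stimulation. Use serum-starved or receptor-inhibited wild-type as the low reference.

Second, record below one molecule/µm², before EGF and at matched times afterward. Wild-type can peak near two minutes and subside by five, while G12D rises more slowly.

Third, for 33 ms frames, begin with tracks of ten or more frames, a 50 nm radius and residence of at least five frames, checking these against localization precision. Report trapped time divided by tracked time, event frequency and zone size. Separately, count molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.

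Fourth, compare trapping with the rough prediction Σ pᵢfᵢ, which weights each free or bound state's trapped fraction, fᵢ, by its share of time, pᵢ.

Fifth, identify the partner by two-color imaging, comparing area-normalized pair-distance distributions with those for an inert membrane protein. SOS1 zones tend to be slightly larger than BRAF zones, so compare whole size distributions too. Durations help little.

Finally, measure GTP loading by pull-down. Advance variants that combine elevated trapping with high loading and BRAF colocalization. High trapping with low loading and SOS1 colocalization suggests unproductive binding.

Among wild-type and oncogenic forms, trapping still broadly follows activation. Support for the S17N exception is narrow and varies between laboratories, and it may vanish without strong SOS1 recruitment. Check your own S17N ranking, and deplete SOS1 before naming it as the cause.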